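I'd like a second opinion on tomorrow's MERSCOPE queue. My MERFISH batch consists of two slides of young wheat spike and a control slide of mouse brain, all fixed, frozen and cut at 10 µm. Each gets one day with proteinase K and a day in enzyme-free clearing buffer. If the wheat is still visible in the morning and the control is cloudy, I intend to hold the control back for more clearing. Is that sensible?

Yes, hold it back. Waiting for transparency is a mistake with young wheat spike sections, which give good data despite staying visible after days of clearing. Your control is mouse brain, which normally does turn transparent, so cloudiness means it has not reached the manufacturer's endpoint. Sharing a batch with wheat doesn't change that.

Check autofluorescence and DAPI staining on the wheat slides and run them as scheduled. Continue clearing the brain according to the manufacturer's instructions, and image it when it is transparent.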